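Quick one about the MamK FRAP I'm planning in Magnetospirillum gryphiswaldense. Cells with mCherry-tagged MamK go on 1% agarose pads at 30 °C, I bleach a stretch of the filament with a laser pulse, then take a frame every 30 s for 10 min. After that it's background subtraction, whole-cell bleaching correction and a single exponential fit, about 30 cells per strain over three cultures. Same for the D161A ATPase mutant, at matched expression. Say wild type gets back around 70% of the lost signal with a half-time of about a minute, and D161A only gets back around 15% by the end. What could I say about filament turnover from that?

Fluorescence can return to a bleached region without any protein moving, because some mCherry enters a reversible dark state. With identical illumination, this should contribute similarly in both strains, but it is additive, so it largely cancels in their difference and not in their ratio. The mutant itself limits its likely size: at most about 15 percentage points. It could therefore explain much of the D161A recovery, but little of the wild type's 70%.

The whole-cell correction is another error that need not cancel. A bleach pulse destroys an appreciable share of a bacterium's fluorescence, and that share could differ if mutant filaments are bundled or distributed differently. Normalising each frame to whole-cell intensity, relative to prebleach values, accounts for this loss. Depletion alone could only hold recovery to 15% if most of the mutant cell's fluorescence had been bleached, which is excluded if bright filament remains beside the gap.

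Matched expression also does not guarantee matched pools of free subunits, since a mutant that disassembles poorly keeps more protein in filaments. That could slow recovery considerably, but it is part of the turnover defect itself. It does mean that the fitted rate cannot be read as a hydrolysis rate or a simple subunit off-rate.

The result would support the conclusion that tagged wild-type MamK filaments are renewed on a timescale of minutes, and that this depends strongly on ATPase activity, with D161A filaments largely static over ten minutes. The wild-type half-time is approximate, given 30 s frames. The mutant is best reported as about 15% recovery at ten minutes, without a half-time unless it clearly plateaus, and a fixed-cell bleach would show whether that remainder is merely dark-state recovery. The curves alone do not distinguish treadmilling from subunit exchange or filament sliding, although kymographs would show whether the bleached zone travels or fills in place.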